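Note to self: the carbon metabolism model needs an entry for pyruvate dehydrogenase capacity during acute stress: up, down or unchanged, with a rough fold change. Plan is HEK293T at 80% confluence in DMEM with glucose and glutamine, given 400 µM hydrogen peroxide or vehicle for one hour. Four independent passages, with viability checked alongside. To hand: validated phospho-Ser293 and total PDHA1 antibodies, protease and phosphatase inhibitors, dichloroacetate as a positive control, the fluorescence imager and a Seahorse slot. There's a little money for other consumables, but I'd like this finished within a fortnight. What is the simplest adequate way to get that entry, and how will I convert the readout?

Peroxide meets the medium before it meets a cell. Many DMEM formulations contain 1 mM pyruvate, enough to destroy much of a 400 µM dose within minutes, so the exposure needs pyruvate-free medium. Dense cells also clear peroxide, which makes the result specific to one hour after a bolus, including any recovery.

Inside the mitochondrion, the complex then faces two influences. Oxidation can inhibit its kinases, reducing Ser293 phosphorylation and suggesting activation. It can also modify the lipoyl groups on E2, blocking turnover whatever the state of E1. Although findings differ between labs, a complex could thus be less phosphorylated and less active. Validated antibodies and a good dichloroacetate response would not reveal this, so no conversion from band ratio to capacity is defensible.

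Seahorse respiration would not settle it either, because peroxide also affects aconitase, glycolysis and NAD availability. Cell death is already covered by the viability measurement, and four passages are reasonable for a rough fold change. The consumables money is best spent on an immunocapture PDH activity kit, which measures the whole reaction with supplied substrates and should fit within the fortnight.

At harvest, the enzyme spends hours in extraction and capture buffers, where its state can drift. Phosphatases can activate it, residual ATP permits phosphorylation, and reducing agents can erase reversible oxidation. Extraction should therefore be quick and cold, with phosphatase inhibitors including fluoride, ATP depletion and no added DTT or mercaptoethanol. Some reversal during the assay remains a risk, so inhibition may be underestimated.

Run vehicle, peroxide and dichloroacetate from each passage at equal protein loading within the linear range. Divide each background-subtracted peroxide slope by its paired vehicle slope, then take the geometric mean of the four ratios, with a confidence interval calculated on the log scale. Multiply the model's baseline capacity by that mean. Enter up or down if the interval excludes one, unchanged if it sits closely around one, and unresolved if it is wide.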